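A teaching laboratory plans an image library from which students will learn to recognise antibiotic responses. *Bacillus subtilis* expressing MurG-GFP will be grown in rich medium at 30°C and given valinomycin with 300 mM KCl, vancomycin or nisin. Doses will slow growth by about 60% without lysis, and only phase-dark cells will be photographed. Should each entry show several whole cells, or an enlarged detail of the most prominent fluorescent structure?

Dying cells might seem the chief threat to such a library, but the doses and the phase-contrast selection already deal with them.

Consider instead that an enlargement keeps one feature to represent the entire response. When a protein travels with a particular region of membrane, different disturbances can heap it up in much the same way. What separates those disturbances may survive only in the material left outside the heap.

MurG follows fluid membrane domains and apparently needs no membrane potential to stay attached. Depolarization clusters MreB, which probably gathers some of those domains and spares others. An enlargement from the valinomycin sample would therefore show a bright patch much like those produced by the two lipid II binders. Students would learn either that the drugs act alike or that chance differences in patch shape matter.

Choose whole cells. All three drugs give large foci, and the diagnostic information lies in the rest of the cell. Under valinomycin, MurG stays on the membrane and small foci persist beside the large ones. Under vancomycin, the small foci vanish. Under nisin, fluorescence also appears in the cytosol. Treat at an OD600 near 0.3, photograph at 10 and 30 minutes, and include untreated cells in each medium to show the normal scatter of small spots. Caption every entry with separate statements about large foci, small foci and cytosolic signal.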